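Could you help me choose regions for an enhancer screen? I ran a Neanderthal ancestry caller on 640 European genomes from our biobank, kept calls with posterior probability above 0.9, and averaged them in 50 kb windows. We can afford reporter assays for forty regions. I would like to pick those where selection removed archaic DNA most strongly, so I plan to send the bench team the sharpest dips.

That shortlist could mostly reflect your caller. For ancient, rare ancestry, callers agree weakly at tens to hundreds of kilobases, and well only over several megabases. Tracts are also shorter where recombination is high, so missed tracts can resemble purging.

Before ordering assays, add two callers, varying thresholds and including mean posteriors. Put the maps on one grid, apply the maximal overlap Haar wavelet transform, and correlate their coefficients at each scale. Rank dips only at scales where your maps agree, since no cutoff is universal. Check survivors against recombination, because callers can share biases.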